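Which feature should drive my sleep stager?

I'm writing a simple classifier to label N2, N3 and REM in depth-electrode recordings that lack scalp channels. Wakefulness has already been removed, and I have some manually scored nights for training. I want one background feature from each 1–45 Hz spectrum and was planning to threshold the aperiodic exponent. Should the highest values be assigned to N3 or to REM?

Threshold knee frequency instead. Fit log10 P = b − log10(k + f^χ) alongside the peaks, and compute k^(1/χ). Low values point to N3.

With the bend modelled, χ is about equal in all three stages, so it makes a poor classifier. The familiar rankings come from straight lines: N3 is steepest broadband, largely because its knee is lower, and REM is often steepest at 30–45 Hz. Neither transfers to χ.

Separating REM from N2 may require another feature. This pattern has only exploratory support, so validate your thresholds on held-out patients.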